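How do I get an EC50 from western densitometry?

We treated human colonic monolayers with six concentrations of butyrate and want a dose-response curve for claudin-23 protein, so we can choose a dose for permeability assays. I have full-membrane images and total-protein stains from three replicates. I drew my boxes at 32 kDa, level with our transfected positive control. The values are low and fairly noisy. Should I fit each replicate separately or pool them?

Find out which band disappears on claudin-23 knockdown before fitting anything, and search the full height of the lanes. Your boxes may contain mostly background. In human colonic cells the native protein can migrate at about 130 kDa, probably as an oligomer that resists SDS, while transfected protein sits at 32 kDa. A curve from the wrong region would give you a meaningless dose.

1. Reopen your images and inspect the area near 130 kDa, keeping 32 kDa as a monomer landmark. Support for that position is slim, so anything there is only a candidate.

2. Prepare your own cells with a non-silencing control and two independent knockdowns, or use a knockout. Keep the sample preparation you used for the dose series. Resolve and transfer approximately 15 to 250 kDa, and leave the membrane intact.

3. Keep every band that declines with depletion, regardless of size, and confirm that junctional immunofluorescence declines as well. A band unchanged by effective depletion is probably nonspecific, even at exactly 32 kDa.

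4. Use single claudins expressed in claudin-null cells to check recognition and cross-reactivity. Don't use those lanes to position boxes.

5. Check that the cultures began treatment at the same confluence and differentiation. Claudin-23 increases as intestinal cells mature, and butyrate can itself promote maturation.

6. Redraw the boxes around validated bands. Within the linear range, subtract background, divide by total protein, and divide by the vehicle value on the same blot. Then fit each replicate and summarize the log EC50 values, provided the curves reach a plateau.

7. Publish the apparent masses together with your lysis, reduction and heating details.

If the high band validates, call it knockdown-sensitive and consistent with an SDS-stable oligomer. Dividing 130 by 32 gives roughly four subunits, but mixed claudin complexes and anomalous migration mean that this doesn't demonstrate a tetramer.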